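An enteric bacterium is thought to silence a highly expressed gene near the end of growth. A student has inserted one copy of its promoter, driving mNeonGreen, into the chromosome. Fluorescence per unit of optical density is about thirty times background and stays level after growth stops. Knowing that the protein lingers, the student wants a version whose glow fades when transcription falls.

**1. Which version should be built first?**

Add the ssrA degradation tag ASV. Although it ranks slower than AAV and LVA, it should give mNeonGreen a half-life of roughly an hour while sparing more than half the signal. The host must have the ClpXP protease.

**2. Why is the middle option, AAV, a poor default?**

Its reputation comes largely from GFP on plasmids. One chromosomal copy supplies far less protein, and AAV can leave nothing detectable, however sensible it looked on a plasmid. mNeonGreen responds especially strongly to tags, which adds to the risk.

**3. Reports are mixed, so how can the student test the choice?**

Compare tagged and untagged strains at the same locus with nonfluorescent cells. In each relevant growth phase, treat sensitive cultures with chloramphenicol plus spectinomycin and measure at ten-minute intervals for three hours. Calculate background-subtracted fluorescence per optical density, divide tagged by untagged, and find when that ratio halves. Finally, check that a known shutoff makes the signal fall.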